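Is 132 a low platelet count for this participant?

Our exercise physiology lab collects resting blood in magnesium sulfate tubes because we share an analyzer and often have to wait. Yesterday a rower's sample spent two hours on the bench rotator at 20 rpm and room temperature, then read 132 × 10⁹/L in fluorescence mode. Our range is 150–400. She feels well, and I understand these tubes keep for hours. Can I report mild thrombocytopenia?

The two hours on the rotator are what stand out. Magnesium sulfate keeps counts steady when the tube is upright and still. With constant turning, platelets clump and drop out of the count, including in fluorescence mode. Expect to lose a little over a fifth by two hours and about a third by three.

Use fresh count ≈ measured count / (1 − fractional loss). Taking the loss as roughly 0.2 gives 132 / 0.8 = 165 × 10⁹/L, so she is probably within range. Do not apply the citrate dilution factor to this tube.

Report 132 with a handling comment and mark 165 as a rough estimate. People differ considerably, and the allowance is not established across analyzers, so redraw and count promptly before giving her any label. A negative smear could still hide very small aggregates.

In future, invert at collection, leave the tube in a rack, and invert again just before counting. Citrate is no remedy, as rotation doubles its three-hour loss to around 30%. EDTA stays nearly constant and is the simplest choice unless her platelets clump in it.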